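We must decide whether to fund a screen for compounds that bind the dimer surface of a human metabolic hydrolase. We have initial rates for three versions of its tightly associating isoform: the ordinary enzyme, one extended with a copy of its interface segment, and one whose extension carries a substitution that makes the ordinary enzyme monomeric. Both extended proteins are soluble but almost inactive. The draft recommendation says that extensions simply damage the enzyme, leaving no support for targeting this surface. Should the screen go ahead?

Measure a fusion with a scrambled segment before deciding. The existing rates cannot distinguish damage from specific blocking, as the underlying equilibrium shows.

First, let K be the dissociation constant of the untethered segment, and let C be the effective concentration at which the linker presents it to the surface. The ratio of capped to open enzyme is C/K. Since the two fractions sum to one, the open fraction is 1/(1 + C/K), ignoring competition from partners.

Second, consider the substitution. A symmetric mutant dimer pays its penalty on both subunits, which must also find each other in dilute solution. A mutant tail pays once and is already beside an intact site. For illustration, take C as 10 mM. Raising K from 10 µM to 1 mM still leaves about nine molecules in ten capped. Two nearly inactive fusions are therefore compatible with specific binding.

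Third, consider competition. Your isoform associates tightly, but the features that attract a partner may also lower K for a tail that resembles it. You cannot assume that the partner wins.

It follows that a control needs K well above C. Aim for this by shuffling the segment so that its contact residues lose their register, preserving composition and linker. Compare it with unfused and native-tail enzyme at equal concentrations, using the isoform, buffer and any activator intended for the screen. Recheck if these change.

If the scramble matches unfused enzyme, the block is specific and supports screening this surface, although it does not identify which partner normally binds there. If the scramble inhibits, test another shuffle and the linker alone. Normal activity in those points to accidental binding by the first shuffle, whereas continued inhibition suggests fusion damage and leaves the target unproven.

Experimental support for this reasoning is limited to one protein, so base the funding decision on your own comparison.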